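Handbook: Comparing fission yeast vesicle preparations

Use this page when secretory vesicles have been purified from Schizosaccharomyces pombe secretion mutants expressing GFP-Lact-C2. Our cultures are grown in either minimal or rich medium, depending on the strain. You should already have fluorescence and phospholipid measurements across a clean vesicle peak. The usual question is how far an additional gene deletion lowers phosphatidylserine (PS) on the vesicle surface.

1. Prepare vesicles from a matched, probe-expressing strain lacking PS synthase, because vesicles can fluoresce without PS.
2. Use one ethanolamine-supplemented medium throughout, since this control needs the supplement and medium can alter background. Budding yeast background may reach roughly two-thirds of normal signal in synthetic medium. That estimate is weakly supported and may not transfer, so measure yours.
3. Using fluorescence per phospholipid, compute (deletion − PS-free) / (parent − PS-free), which assumes equal backgrounds and linear response. Without subtraction, near-total loss can look modest.
4. Replicate independently, because subtraction amplifies noise. Overlapping controls permit no conclusion.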